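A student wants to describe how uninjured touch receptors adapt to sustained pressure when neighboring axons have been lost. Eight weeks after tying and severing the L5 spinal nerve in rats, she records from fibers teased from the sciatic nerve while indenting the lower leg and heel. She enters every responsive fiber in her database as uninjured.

**Does a skin response justify that label?**

It does not. Rat L5 axons can detour around the tie and rejoin the sciatic nerve, conducting by two weeks and reaching the paw by three to four. Her sample may mix spared and regenerated fibers.

**Could she sort this out by checking the knot or measuring conduction velocity?**

Neither is sufficient. The knot can stay tight while an initially translucent, easily overlooked strand passes along its ventral side. She should look there with a dissecting microscope, but seeing nothing proves little. Velocity can misclassify regenerating fibers because their myelination is changing.

**How should she record instead?**

She should move to the dorsal roots, where segmental origin is known, and characterize spared receptors in L4 filaments. To test the other route, she should finish by recording from centrally cut L5 filaments, 30–50 µm thick, across most of that root while stimulating the sciatic nerve and probing the skin. Skin responses there would mean her earlier sciatic recordings must be labeled as potentially mixed.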